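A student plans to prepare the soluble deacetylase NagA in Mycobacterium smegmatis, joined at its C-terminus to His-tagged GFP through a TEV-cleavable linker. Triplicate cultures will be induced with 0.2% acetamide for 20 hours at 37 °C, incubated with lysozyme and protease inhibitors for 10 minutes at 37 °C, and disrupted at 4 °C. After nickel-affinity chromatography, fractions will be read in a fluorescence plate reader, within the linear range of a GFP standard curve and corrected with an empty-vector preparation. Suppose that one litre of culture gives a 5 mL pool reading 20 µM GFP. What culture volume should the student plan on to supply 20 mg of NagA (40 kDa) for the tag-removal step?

I start with the arithmetic: 20 µM in 5 mL is 100 nmol of GFP. With one NagA per GFP, that is 4 mg of NagA per litre, using 40 kDa rather than the mass of the whole fusion.

What differs between my pool and the standard? The standard counts fluorescent GFP whether or not anything is attached. If host proteases cut the linker, free His-tagged GFP would bind nickel and count as NagA, and the empty-vector correction would not cancel it. However, NagA is soluble, the warm lysozyme step is brief and includes inhibitors, and disruption is cold. Cleavage during growth remains possible, but nothing here suggests it is extensive. Even 10% free GFP would only raise the requirement to 5.6 litres, and doubling it would take cleavage of half the fusion.

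I also wonder whether fused GFP is as bright as the standard. Attachment through a linker usually changes brightness little, and any immature GFP would make me underestimate the protein available.

I would therefore plan on 5 litres to supply 20 mg of NagA, as about 34 mg of fusion, for tag removal. A sixth litre would be a reasonable margin for handling losses.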